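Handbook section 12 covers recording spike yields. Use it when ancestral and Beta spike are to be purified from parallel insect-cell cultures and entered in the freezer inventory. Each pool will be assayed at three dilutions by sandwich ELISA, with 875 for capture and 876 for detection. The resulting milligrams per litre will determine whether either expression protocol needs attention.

1. Reserve intact, purified protein of each variant, prepared like the pools. You need both because ancestral spike reads about fourfold low against Beta here, despite each antibody binding both well.
2. Quantify these references by A280, so their values are independent of the antibodies.
3. Plate duplicate dilution series of both beside the pools, so conditions match.
4. Convert each pool using its own variant's curve, even if the curves are parallel, because a constant bias preserves parallelism.
5. Record those yields, and revisit expression only where they miss the target.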